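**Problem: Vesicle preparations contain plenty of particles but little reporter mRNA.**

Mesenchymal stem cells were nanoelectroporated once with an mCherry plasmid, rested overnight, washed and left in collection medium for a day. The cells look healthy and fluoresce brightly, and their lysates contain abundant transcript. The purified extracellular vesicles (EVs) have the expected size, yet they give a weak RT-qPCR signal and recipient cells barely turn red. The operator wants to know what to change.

**Likely cause.** The best-loaded vesicles were probably thrown away with the overnight medium. After nanoelectroporation, EV mRNA need not trail cellular mRNA, and both can peak at roughly 8 hours. Particle release peaks later, near 12 hours, and remains raised while EV mRNA is dropping. Bright cells and high counts therefore do not show that loading continues. Extending the collection mostly adds poorly loaded particles.

**Remedy.** Locate the productive period before changing the plasmid or pulse settings.

1. Repeat the poration and add collection medium immediately. Set up untreated cells and cells pulsed with buffer alone, which will reveal how much release is caused by the pulse itself.
2. Remove, save and replace the medium every 4 hours until hour 32. Keep the fractions separate, including the very first.
3. Purify small EVs from each by size exclusion, and determine the total particle number, N.
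4. Extract the RNA and treat it with DNase. Determine total transcript copies, M, against a synthetic mRNA curve, correcting for the portion assayed. The loading for that interval is M/N.
5. Run reactions without reverse transcriptase. An early signal that depends on the enzyme should not be written off as leftover plasmid.
6. For each possible finishing time, add up all fractions from the pulse onward. Calculate the yield, ΣM, and the pooled loading, ΣM/ΣN.
7. Finish where further fractions bring many particles and few copies. The first 16 hours are a reasonable starting choice. Try ending at 8–12 hours if copies per vesicle matter most.
8. Check that the new pool contains full-length mCherry mRNA and produces the protein in recipient cells.

**Limits.** These hours are approximate and have been characterized in only one cell type and device. Repeat the series after changing cells, cargo or pulses. If the early fractions are also weak, examine RNA recovery and assay performance next.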